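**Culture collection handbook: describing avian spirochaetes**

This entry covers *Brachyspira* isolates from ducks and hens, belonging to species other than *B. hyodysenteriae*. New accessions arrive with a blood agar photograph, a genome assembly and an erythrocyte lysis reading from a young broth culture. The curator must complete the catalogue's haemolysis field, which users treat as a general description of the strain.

Curators commonly accept a faint zone backed by one density-matched broth test, but both can miss activity that appears in denser cultures. This happens in *B. hyodysenteriae*. Whether it applies to these species needs checking.

1. Choose early and later harvest densities from pilot growth curves, because the working values for *B. hyodysenteriae*, OD600 0.25 and 0.55, may not transfer.
2. Harvest independent cultures at both densities, with matched strong and weak controls. This step matters most, since strains can become active at different densities.
3. Test supernatants on washed sheep erythrocytes. Calculate percentage lysis from absorbances as 100 × (sample − sterile broth)/(detergent − sterile broth). Dilute saturated samples, because complete lysis conceals differences.
4. Compare with the strong control at each density, allowing for control spread and multiple comparisons, so that noise does not decide labels.
5. Enter "weak" only for isolates clearly lower at both. Enter those that catch up as "strong, density dependent", and leave those with only early readings unresolved.
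6. Sample later if activity is still climbing, because your second harvest may also be too early.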